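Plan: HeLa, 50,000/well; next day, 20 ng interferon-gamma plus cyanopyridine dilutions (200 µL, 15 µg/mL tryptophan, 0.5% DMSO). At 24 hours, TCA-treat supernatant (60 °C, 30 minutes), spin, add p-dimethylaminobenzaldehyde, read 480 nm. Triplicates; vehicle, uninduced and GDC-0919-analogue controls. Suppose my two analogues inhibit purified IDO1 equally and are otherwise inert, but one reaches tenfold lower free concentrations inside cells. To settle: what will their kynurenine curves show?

Let's follow the signal from the cell outwards. Interferon-gamma induces cytosolic IDO1, which converts tryptophan to N-formylkynurenine. Hot TCA hydrolyses that to kynurenine, and the aldehyde gives the yellow product we read at 480 nm. This assay was built around interferon-responsive cells such as HeLa, and it relies on IDO1 being the dominant source of kynurenine, on the product reaching the medium, and on the test compounds leaving the cells and the colour chemistry alone. Our system fits those conditions.

We might worry that a compound reacts with the aldehyde, absorbs at 480 nm or kills cells. Any of those could distort a curve, but we have stipulated that the analogues are otherwise inert, and a cyanopyridine group is not itself the kind of nucleophilic aromatic amine that gives this colour.

What about running out of substrate? We have about 73 µM tryptophan, or roughly 15 nmol per well, and induced cells could consume much of that in 24 hours. If vehicle wells exhaust it, partial inhibition is masked and both apparent IC50 values move upwards. But equal inhibition inside the cells gives the same kynurenine output whichever analogue causes it. Depletion therefore reshapes both curves alike and preserves their horizontal separation.

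Now we can draw them. The enzyme responds to free intracellular inhibitor, and our two compounds are equally potent against it, so the one with tenfold lower exposure needs ten times the applied concentration for the same effect. We expect two roughly parallel, falling kynurenine curves, with that analogue shifted about one log unit to the right and its cellular IC50 about tenfold higher. Both start at the induced vehicle level and approach the uninduced or fully inhibited control level. If our dilution series stops too low, the weaker analogue will simply show an incomplete curve.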